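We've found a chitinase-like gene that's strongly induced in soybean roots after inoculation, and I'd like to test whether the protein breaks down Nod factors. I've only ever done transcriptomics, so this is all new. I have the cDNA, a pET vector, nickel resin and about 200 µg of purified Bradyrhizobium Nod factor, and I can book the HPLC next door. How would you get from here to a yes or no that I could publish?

I'd incubate purified protein with Nod factor, look for products by HPLC, and confirm them by mass spectrometry. First check that the catalytic residues are present, since many chitinase-like proteins have lost them.

- Clone it His-tagged without its signal peptide, alongside a catalytic glutamate to glutamine mutant.
- Express in SHuffle cells, which help disulfides form, with 0.2 mM IPTG overnight at 18 °C. If it's insoluble, try Pichia or Nicotiana benthamiana.
- Purify cold on nickel, away from the protein's predicted isoelectric point (pH 7.5 if that's near 9). Immediately add an equal volume of glycerol and adjust to pH 7. Use it fresh, desalting only if the assay won't strongly dilute the imidazole.
- Test on chitopentaose, but continue even if that fails, because some Nod factor hydrolases ignore it.
- Set up 100 µL reactions with 10 µM Nod factor (about 1.4 µg) and 1 to 5 µg protein, at 28 °C, for 0, 1 and 18 hours. Try both 25 mM potassium phosphate, pH 7, and 25 mM MES, pH 5.5, since the best pH varies between enzymes.
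- Extract with an equal volume of butanol, dry the upper layer and redissolve in 50% acetonitrile. Run on C18 with a water/acetonitrile gradient, detecting near 206 nm.

Practise recovery and detection with Nod factor alone first. Include no-enzyme and mutant controls, and borrow a known hydrolase as a positive control.

A publishable yes is time-dependent formation of shortened, acylated products, absent with the mutant, across three independent preps. A no needs evidence of folded protein and a working positive control, and applies only to the conditions tested. Unsuitable handling or pH can hide Nod factor cleavage even when chitopentaose is cut.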